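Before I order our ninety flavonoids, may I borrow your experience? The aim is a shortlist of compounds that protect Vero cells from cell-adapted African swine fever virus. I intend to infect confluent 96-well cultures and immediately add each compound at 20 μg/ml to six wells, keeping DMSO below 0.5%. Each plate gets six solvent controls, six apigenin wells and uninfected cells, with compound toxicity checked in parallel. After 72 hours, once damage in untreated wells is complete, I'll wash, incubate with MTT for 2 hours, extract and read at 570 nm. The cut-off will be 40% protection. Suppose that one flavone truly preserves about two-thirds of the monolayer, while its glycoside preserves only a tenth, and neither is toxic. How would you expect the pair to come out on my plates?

The signal at 570 nm comes from formazan, normally produced by metabolically active cells remaining in the well. Some flavonoids reduce MTT directly, so a compound could in principle mimic protection. Here, however, the medium is washed away before MTT is added, and the small residue is unlikely to supply the extra 30 percentage points needed to make the glycoside a hit. Flavone colour absorbs well below 570 nm. Altered cellular metabolism could shift the signal, but a large effect should appear in the parallel toxicity wells.

With no protection at all, the cells would be dead or detached by 72 hours, and the washed wells would read close to the infected solvent controls. Complete damage thus provides a low floor and a wide window up to the uninfected cells.

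Scatter, including uneven cell loss during washing, could blur that window. Yet even a rough well-to-well standard deviation of 10–15 percentage points gives a standard error of only 4–6 points across six wells, somewhat more after normalisation. The two compounds lie about 27 points above and 30 below the cut-off, so misclassification would require much worse variation, which the plate controls would expose.

The flavone should therefore read at roughly 60–70% protection and make the shortlist, while its glycoside should read near 10% and fail, possibly being indistinguishable from solvent. The plan is sound for this purpose. A look at the monolayers before staining and a virus-yield assay on the hits will provide suitable confirmation.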